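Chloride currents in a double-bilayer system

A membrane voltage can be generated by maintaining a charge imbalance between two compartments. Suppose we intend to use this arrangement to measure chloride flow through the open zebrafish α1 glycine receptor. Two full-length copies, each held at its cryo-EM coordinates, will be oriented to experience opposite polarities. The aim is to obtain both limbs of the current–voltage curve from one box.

Changing the voltage source leaves the restrained conformation the same. Held at its deposited structure, this receptor admits ions about ten times more slowly than it lets them out. Since the carrier is Cl−, the shortfall appears in outward current. Compare each copy with recordings separately, because agreement in one can conceal failure in the other.

If entry is selectively low, start with relaxation. In ELIC5 it restores inward conductance, though outward conductance overshoots. It appears to help the glycine receptor too, but less certainly.

In a single bilayer, restrain the backbone at 5 kcal/mol/Å² for 5 ns, release it across 20 ns, and equilibrate for 25 ns. Follow with four roughly 1 µs runs free of voltage and backbone restraints, holding the agonist at 0.25 kcal/mol/Å². Inspect pore width and hydration, since several open structures collapse when released, and reject any collapsed frames.

Build the double bilayers from at least two open snapshots taken after the RMSD plateaus. Restrain each to itself at 5 kcal/mol/Å², and repeat the comparison at both polarities.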